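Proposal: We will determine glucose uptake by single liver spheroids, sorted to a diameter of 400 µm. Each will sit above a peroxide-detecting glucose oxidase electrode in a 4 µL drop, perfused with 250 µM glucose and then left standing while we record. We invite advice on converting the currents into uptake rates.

Review: Variation in spheroid size would be the customary objection, but sorting answers it. My concern is an indirect readout in liquid that is never replaced. When a sensor makes the substance it detects, uncleared product gets counted as fresh input. Peroxide retained in these drops could thus pass for glucose, and uptake would be understated.

The size of this error varies between setups, so let a pilot choose the analysis. Include tissue-free drops, and give every drop an enzyme-free, hydrogel-coated electrode. Divide by a flow calibration slope only if enzyme-free current remains minor and the tissue-free drops read true after evaporation correction.

If peroxide is substantial, treat it as a second species. Measure its clearance constant, kP, by halting a flow of peroxide alone. Record spheroids for hours and fit the evaporation-corrected current to a·exp(−kP·t) + c·exp(−kt). Then k gives glucose depletion, and k minus the enzyme's own rate constant gives the tissue's. This reconstruction has little validation, so budget for glucose assays on harvested drops.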